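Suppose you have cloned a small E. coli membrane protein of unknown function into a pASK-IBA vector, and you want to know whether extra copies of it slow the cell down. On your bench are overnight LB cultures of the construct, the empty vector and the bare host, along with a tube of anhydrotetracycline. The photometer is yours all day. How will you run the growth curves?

Your most important decision is when to induce. Adding inducer at inoculation promises a long curve, but it can slow cells that carry only the empty vector. The bare host grows normally, so it gives you no warning. Compare induced with uninduced, and you blame your protein for the vector's effect. Compare with the struggling empty vector, and real inhibition may vanish.

So start at least three independent cultures of each strain at OD600 0.05, and wait until they reach 0.5. Split each one, giving half 0.2 µg/mL inducer and half solvent. Read every 30 minutes for four hours, diluting dense samples.

At a time chosen beforehand, say two hours, calculate doublings as log2(final OD / OD at induction). Subtract uninduced from induced. If the construct's value is more negative than the empty vector's, you have inhibition.

The evidence for 0.5 is narrow, so first check that your two empty-vector curves overlap. If they separate, induce later or use less, and confirm that the protein is still made.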